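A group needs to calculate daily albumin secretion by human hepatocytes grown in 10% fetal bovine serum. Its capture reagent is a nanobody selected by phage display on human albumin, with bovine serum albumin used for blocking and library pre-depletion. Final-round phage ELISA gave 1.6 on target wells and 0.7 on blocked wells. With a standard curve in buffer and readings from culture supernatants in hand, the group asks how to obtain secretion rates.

A rate derives from concentration, which derives from captured albumin. Bovine albumin is homologous to the target, and clones recognising both can survive depletion, as the high background hints. With competition, target occupancy is h/(1 + h + b), where h and b are the free human and bovine albumin concentrations, each divided by its Kd. Buffer standards assume b is negligible.

First titrate the nanobody against both purified albumins, matching orientation and fitting model. If Kd(bovine)/Kd(human) is near one, the abundant bovine protein will swamp capture. Calculate rates only once human albumin spiked into medium reads correctly.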